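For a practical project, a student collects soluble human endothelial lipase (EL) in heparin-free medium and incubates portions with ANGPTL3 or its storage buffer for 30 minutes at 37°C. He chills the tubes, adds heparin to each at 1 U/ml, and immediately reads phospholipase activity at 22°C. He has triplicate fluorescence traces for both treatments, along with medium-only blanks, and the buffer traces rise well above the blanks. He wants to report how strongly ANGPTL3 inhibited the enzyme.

**1. Most people would first compare the ANGPTL3 tubes with the buffer tubes. Is that appropriate here?**

Yes. That comparison becomes misleading when soluble EL spends time at 37°C with heparin and its reference does not. At 1 U/ml, heparin can shorten the enzyme's half-life by roughly 40% while also preventing ANGPTL3 from acting. This student added heparin only after the warm incubation had ended, so it could do neither during those 30 minutes. Both treatments then received the same amount and were read promptly at room temperature. The buffer tubes are a valid baseline, and he needs no extra decay curves.

**2. How should he turn the traces into a result?**

He should choose an early interval in which fluorescence rises linearly and fit a slope to each trace. Next, he should subtract the mean blank slope and average the corrected slopes for each treatment. He can then calculate percent inhibition as 100 × [1 − (mean ANGPTL3 slope / mean buffer slope)]. The report should give this value, the spread among replicates, the ANGPTL3 concentration, and the incubation time and temperature. Replicate tubes describe technical variation, so a claim about reproducibility would require independent enzyme preparations.

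**3. Must he correct for spontaneous activity loss or for the final addition of heparin?**

Neither correction is needed. EL does lose activity by itself at 37°C, and he should expect about half to disappear in half an hour. However, the buffer tubes were warm for just as long as the treated tubes, so the ratio already accounts for that loss. Heparin does not reverse inhibition that ANGPTL3 has already produced, so adding it at the end does not erase the effect he wants to measure. He can report the ordinary percent inhibition as calculated.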